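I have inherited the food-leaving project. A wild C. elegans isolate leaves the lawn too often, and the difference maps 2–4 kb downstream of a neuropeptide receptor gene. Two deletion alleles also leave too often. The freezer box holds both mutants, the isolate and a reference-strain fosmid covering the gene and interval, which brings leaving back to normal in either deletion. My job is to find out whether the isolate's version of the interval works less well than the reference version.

The fosmid already rescues food leaving by itself, and food leaving is the phenotype I will score. That settles how much DNA I need.

A downstream variant would otherwise make me wary. Mapping shows only where strains differ, so shared enhancers could lie far beyond the interval on either side. With no rescuing clone, or one that corrected only some other defect, I would begin with overlapping fosmids reaching tens of kilobases each way. Here one insert supplies enough for this behavior, and adding more would only bring in extra genes.

I will use the existing fosmid and make a matched copy carrying the isolate's interval. Each goes into the same deletion mutant at about 10 ng/µL with a fluorescent marker. I want at least three independent lines per construct and three assays per line, plus marker-only animals, since markers can shift behavior.

Consistently weaker rescue by the swapped copy would support the interval's role. Arrays vary in copy number and could hide a modest difference, so I will confirm by editing the chromosome.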